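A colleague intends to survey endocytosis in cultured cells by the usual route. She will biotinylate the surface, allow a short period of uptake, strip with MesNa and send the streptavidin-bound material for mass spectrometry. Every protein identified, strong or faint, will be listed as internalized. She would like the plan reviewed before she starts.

Her list would include proteins whose surface biotin simply survived the strip, with low-uptake proteins most distorted. Labs differ in how much survives, so she should measure it in never-warmed, stripped cells and compare it with uptake. If it matters, she should mask intact cells with free streptavidin and wash well before lysis. That works on HeLa cells, but she must confirm that her background falls while subtracted uptake holds. The mask's persistence through capture is unproven. Approve the plan once it includes subtracting an identically processed, never-warmed control, masked or not.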